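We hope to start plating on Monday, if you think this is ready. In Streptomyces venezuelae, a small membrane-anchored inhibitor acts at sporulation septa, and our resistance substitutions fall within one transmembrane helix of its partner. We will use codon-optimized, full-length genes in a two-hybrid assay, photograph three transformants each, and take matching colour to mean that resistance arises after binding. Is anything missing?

Your last inference lets a signal from a foreign host vouch for an event at a specific native structure. Signals of that sort can be visibly unaffected by changes that prevent a protein from gathering there. This is known for one Bacillus inhibitor and remains unexplained, so I can only suspect it in Streptomyces. Should it hold, your photographs would make binding look healthier than it is, and you would place resistance a step too late.

Plate on Monday, but withhold that interpretation, because a helix mutant may lose recruitment with no change in full-length colour. Build each allele at its native locus and image tagged inhibitor in sporulating hyphae with an independent ring marker. Score the proportion of rings occupied, and verify that the fusion is intact and similarly abundant. Also test truncations for septal localization. If a stable segment gets there unaided, add it to the two-hybrid comparison. Unoccupied rings together with reduced segment binding would point to impaired recruitment, whereas continued recruitment would give you grounds to investigate activation or tolerance.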